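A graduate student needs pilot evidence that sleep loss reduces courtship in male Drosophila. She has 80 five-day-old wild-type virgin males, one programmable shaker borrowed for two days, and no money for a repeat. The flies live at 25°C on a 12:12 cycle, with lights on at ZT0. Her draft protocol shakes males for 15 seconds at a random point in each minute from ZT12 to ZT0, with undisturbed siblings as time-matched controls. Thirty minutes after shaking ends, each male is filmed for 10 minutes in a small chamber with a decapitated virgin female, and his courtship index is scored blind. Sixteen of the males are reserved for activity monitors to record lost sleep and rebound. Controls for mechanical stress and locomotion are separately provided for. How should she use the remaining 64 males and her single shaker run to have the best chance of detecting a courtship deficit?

Courtship index varies widely among males, and a standard deviation of about 0.2 is a reasonable planning guess. With 32 males per group, the student has roughly an 80 percent chance of detecting a difference of 0.14. Dividing them among several durations, with 16 per group, raises that threshold to about 0.2. Two equal groups are therefore best, and her remaining way to improve the odds is to make the effect larger.

Consider how much sleep the draft removes. A male might sleep nine or ten hours at night and another six or so during the day. One night of shaking costs him at most about ten hours, after a normal siesta, and a strongly motivated virgin may court well despite that. A negative result would leave her wondering whether the treatment was simply too mild. Yet she has the shaker for 48 hours. Running it from ZT12 through the next day and second night takes 36 hours and could remove around 25 hours of sleep. The deficit need not grow proportionally, but it is more likely to be detectable.

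Longer shaking does increase the risk of injury or general sluggishness. Her stress and locomotion controls address that, provided they match the treatment used, and the monitored males will show whether flies learn to sleep through it. Time of day is no objection, because the run still ends at ZT0 with matched siblings. Nor is a ceiling a great concern, since decapitated females do not usually mate and cut the observation short, and controls that court vigorously leave plenty of room for a decline.

Recovery could erase her advantage, however. Filming 64 males one at a time takes nearly eleven hours, enough for substantial rebound sleep. Even eight at a time takes well over an hour.

She should assign 32 males at random to a single 36-hour run ending at ZT0, with food available, and leave 32 undisturbed. She should film both groups together in chamber arrays, as close to the 30-minute mark as possible, and extend the stress controls and monitoring to the same duration. A deficit is not guaranteed, but I am fairly confident this gives her a better chance than one night.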